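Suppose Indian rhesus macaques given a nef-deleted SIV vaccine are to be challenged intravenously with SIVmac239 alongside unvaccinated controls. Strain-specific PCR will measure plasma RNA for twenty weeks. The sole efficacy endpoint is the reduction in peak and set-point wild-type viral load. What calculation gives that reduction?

Infected cells release virus, so plasma RNA tracks replication. Infection that is quickly contained may escape PCR, which probably explains Nef-specific lymph node responses among apparently completely protected vaccinees. That matters when claiming sterilising immunity, but this endpoint concerns plasma load, which PCR measures directly.

Because replication is multiplicative, take each animal's log10 peak and its mean log10 load over a prespecified set-point window. For each measure, D = control mean − vaccinee mean, and the fold reduction is 10^D. Treat undetectable loads as censored, and report both reductions with confidence intervals, without adding tissue assays.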